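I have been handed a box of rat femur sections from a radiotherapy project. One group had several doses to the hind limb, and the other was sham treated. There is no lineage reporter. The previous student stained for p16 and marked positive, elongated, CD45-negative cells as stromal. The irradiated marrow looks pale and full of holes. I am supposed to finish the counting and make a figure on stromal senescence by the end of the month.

I should find out what those elongated nuclei belong to. The holes are probably adipocytes, whose nuclei get pressed flat at the edge and which also lack CD45. In repeatedly injured mouse marrow, fat cells can account for most mesenchymal p16 staining. That is thin support for irradiated rats, so I need my own proportions.

I will validate perilipin and LepR antibodies on rat tissue, combine them with p16, and take z-stacks to separate nuclei within a fat cell's rim from those beside it. My categories will be adipocytes, perilipin-negative LepR-positive stroma, and other nonblood cells. Without a reporter, I cannot say where any of them came from.

For each rat, I need all cells (N) and positive cells (P) per marrow area in each category. P over summed P tells me who carries the signal, while P/N tells me how often each type stains. I will compare N and P/N with shams by sex. Unless stromal P/N rises, my figure cannot claim increased stromal senescence, however high the pooled count goes.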